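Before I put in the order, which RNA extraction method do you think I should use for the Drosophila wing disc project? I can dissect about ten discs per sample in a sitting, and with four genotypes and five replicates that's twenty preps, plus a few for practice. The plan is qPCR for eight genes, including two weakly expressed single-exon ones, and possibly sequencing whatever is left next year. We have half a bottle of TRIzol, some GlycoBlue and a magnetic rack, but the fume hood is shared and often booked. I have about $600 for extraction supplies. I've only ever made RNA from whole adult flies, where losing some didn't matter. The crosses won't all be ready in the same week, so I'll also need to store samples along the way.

I'd order a 50-prep Zymo Quick-RNA Microprep kit, in the version that includes DNase. It needs no hood, elutes in a small volume and avoids tiny pellets. It should leave room in your budget for TURBO DNA-free, but check current prices.

Dissect in cold PBS, transfer the discs within about 20 minutes into 100 to 300 µL of lysis buffer, vortex well and freeze at -80 °C. Rinsing your tip in larval carcass debris, then clean PBS, helps stop discs sticking. Once everything is collected, extract in batches containing every genotype.

Do the on-column DNase step and elute in 15 µL. Expect at least a few hundred nanograms from ten late third instar discs, measured by Qubit. Freeze a sequencing aliquot immediately, and reverse transcribe about 100 ng.

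Use the practice preps to test both single-exon genes with no-RT controls, since their primers can't distinguish genomic DNA from cDNA. If the gap is under five cycles, add the TURBO treatment and retest, because some DNA can survive even a second digest.

RNeasy Micro is equally good, as is RNeasy Plus Micro, which removes DNA with a column instead of DNase, but either could take your whole budget. Bead kits mainly pay off with more samples. TRIzol with GlycoBlue is the cheapest fallback if you can book the hood, though recovery varies more and you'd still need DNase.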